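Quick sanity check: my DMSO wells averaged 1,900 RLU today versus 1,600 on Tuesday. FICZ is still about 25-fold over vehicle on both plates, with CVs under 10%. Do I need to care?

No, that's fine. A difference of about 19% in raw RLU between days is ordinary for a luciferase assay, and small changes in cell number, substrate age or reagent temperature easily account for it. With 25-fold induction on both plates and CVs under 10%, the assay is behaving well.

Keep normalising to each plate's own DMSO wells and carry on. I'd only look into it if the baseline kept climbing over several runs or the FICZ fold induction started to fall.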